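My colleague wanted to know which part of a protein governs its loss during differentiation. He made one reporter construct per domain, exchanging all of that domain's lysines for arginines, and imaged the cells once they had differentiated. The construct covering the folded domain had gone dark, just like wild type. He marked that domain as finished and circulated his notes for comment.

That conclusion is premature. His construct could contain a stabilizing mutation whose effect is hidden by the accompanying changes, so darkness fits either an irrelevant domain or an important one. The frequency of such false negatives is unknown, but checking is straightforward.

He should pick the domain's lysines with the best ubiquitination evidence and retest them individually or a few together. He should also image before differentiation, comparing levels with wild type. Dimness then would further weaken his negative result, and equal brightness would still leave the smaller mutants worth making.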